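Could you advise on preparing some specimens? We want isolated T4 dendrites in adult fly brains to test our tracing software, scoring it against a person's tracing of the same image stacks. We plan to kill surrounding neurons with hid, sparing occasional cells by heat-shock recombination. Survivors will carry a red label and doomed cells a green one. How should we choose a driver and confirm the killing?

Mistaking debris for a survivor's branches is the obvious worry, but your two colours separate them.

You would be accepting an end-point check for a treatment applied much earlier. That misleads when targets not yet removed go on influencing the process under study. Hid can leave half the T4 membrane signal in place two days after driver onset, even with 95% gone in adults, and those remnants probably restrain growing survivors. Studies of growth therefore need drivers chosen by pupal loss.

Your survivors may well be restrained too. However, the person and the program will trace the very same arbor, so their agreement is a valid score however it acquired its shape.

Use an ordinary pupal-onset driver, and heat-shock after the cells emerge but before it activates. Confirm killing in adults, and keep the brains with well-separated red dendrites. You need no pupal time course.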